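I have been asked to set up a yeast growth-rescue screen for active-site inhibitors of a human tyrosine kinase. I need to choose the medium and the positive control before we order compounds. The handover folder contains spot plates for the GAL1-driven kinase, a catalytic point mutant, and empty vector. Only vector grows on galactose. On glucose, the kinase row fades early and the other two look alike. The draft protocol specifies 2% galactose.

My screen needs a condition in which losing most kinase activity restores growth. The mutant is my best stand-in for a good inhibitor, and it fails on galactose. If I follow the draft, even excellent compounds could look inactive.

That failure doesn't show that catalysis is irrelevant, because massive expression can compensate for a feeble active site. Meanwhile, GAL1 leak may supply enough wild-type kinase to inhibit growth on glucose. That is where the alleles separate, so glucose is my candidate medium.

I'll verify it with several fresh transformants kept in selective glucose, avoiding raffinose, which could enrich suppressors that mimic rescue. I'll match them at OD600 1.0, spot 4 µL of fivefold dilutions on both sugars, and read them against vector after three to five days at 30°C. I'll also blot for the mutant after brief induction.

If the gap holds in liquid culture, I'll screen in glucose with the mutant as positive control. Leak is still my inference, and if the gap proves narrow, I'll tune expression with a titratable promoter.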